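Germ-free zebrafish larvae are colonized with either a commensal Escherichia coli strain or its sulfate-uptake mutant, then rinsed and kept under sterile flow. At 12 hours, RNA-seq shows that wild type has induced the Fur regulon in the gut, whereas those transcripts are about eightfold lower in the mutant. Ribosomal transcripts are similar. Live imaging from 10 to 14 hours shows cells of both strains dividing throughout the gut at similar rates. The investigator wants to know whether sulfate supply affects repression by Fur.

Go ahead and test the link to Fur with ordinary genetics. The justification follows from how the reads arise.

For any gene, the transcript amount m changes as dm/dt = s − km, where s is synthesis and k covers decay and dilution. Sequencing reports approximately m divided by the sum of all transcripts. A low share in the mutant can therefore arise because synthesis of that gene is selectively lower, or because the cells largely stopped making new products before wild type induced it. In the second case, housekeeping shares can remain ordinary. That ambiguity matters for an uptake mutant with no evidence of activity in the host, and would call for inducing an unrelated reporter there.

Here, however, the mutant divides at the wild-type rate across the sampling time. Sustained division requires new RNA and protein, so general quiescence is unlikely and the reporter experiment is unnecessary. The difference can be read as selective, which leads to these steps.

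1. Confirm it by RT-qPCR of a few Fur targets in independent groups of larvae, using validated reference genes.
2. Delete fur in both backgrounds. If Fur causes the gap, removing it should close the gap.
3. Measure a target in all four strains, both in iron-replete culture and in larvae at 12 hours. The culture samples confirm that the deletion relieves repression.
4. Divide double-mutant expression by fur single-mutant expression in the host. A ratio near one supports dependence on Fur. A double mutant that is derepressed in culture but remains low in larvae points to another cause.
5. Supply a usable sulfur source and, separately, complement the transporter. Rescue ties the effect to sulfur shortage, although it does not establish direct signaling.

Even a Fur-dependent difference could reflect altered iron availability, so examine that before proposing a direct mechanism.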